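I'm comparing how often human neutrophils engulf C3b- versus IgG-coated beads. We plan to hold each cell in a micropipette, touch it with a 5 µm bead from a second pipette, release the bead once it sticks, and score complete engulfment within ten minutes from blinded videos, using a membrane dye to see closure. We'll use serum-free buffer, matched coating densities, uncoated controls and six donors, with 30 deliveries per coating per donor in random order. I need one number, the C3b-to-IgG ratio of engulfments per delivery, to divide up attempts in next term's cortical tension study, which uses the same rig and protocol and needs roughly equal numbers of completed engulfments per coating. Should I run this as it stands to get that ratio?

What I will actually count is the fraction of delivered beads that look enclosed within ten minutes. That combines sticking, triggering and finishing in time. I couldn't separate those steps with this number, but for allocating attempts I only need their combined yield, and a bead that never sticks is simply a delivery that failed.

My first concern is the C3b. Without serum there is little factor I to convert it to iC3b, and resting neutrophils can bind C3b through CR1 without readily ingesting the target. Matched densities won't equalize that, so I could get a low yield that says little about complement in the body. But next term's cells will meet the same coating in the same buffer, so that low yield would be the right forecast. Adding serum or priming the cells would give me the ratio for a different experiment.

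Could I score an engulfment that hasn't happened, or miss one that has? A nearly closed cup can look sealed with a membrane dye, and a bead swallowed at twelve minutes counts as a failure. Either could affect one coating more than the other. However, the tension study uses the same protocol, so the same events will count as complete there. Any effect of the dye or of holding the cell under suction carries over too. Uptake unrelated to the coating will show on the uncoated beads, random order spreads cell ageing across the coatings, and blinding protects the borderline calls.

That leaves precision. I have 180 deliveries per coating. If, for illustration, IgG succeeds 80% of the time and C3b 30%, I get 144 and 54 engulfments, a ratio near 0.38 with a counting error of about 12%, or roughly 25% at 95% confidence. Donor variation will widen that, although testing both coatings in each donor removes some of it. That is adequate for roughly equal groups. If C3b gave only a handful of successes, the ratio would be loose, but I would have learned that the C3b arm is impractical before committing a term to it.

I'll run it as it stands and divide next term's attempts in inverse proportion to the two yields per delivery.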